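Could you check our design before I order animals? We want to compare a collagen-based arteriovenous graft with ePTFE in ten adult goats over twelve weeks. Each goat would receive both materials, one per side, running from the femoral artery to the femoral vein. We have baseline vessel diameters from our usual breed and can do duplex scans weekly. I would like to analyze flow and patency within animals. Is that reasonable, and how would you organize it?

Yes, use each goat as its own control. I would advise against two shunts if they ran from carotid to jugular, since stenosis in both outflows can obstruct drainage of the head and swell the brain within weeks. Experience with that complication is mixed, so check it with jugular imaging if you ever move to the neck. Your shunts empty into the femoral veins and leave both jugulars intact, so it gives you no reason to sacrifice pairing.

1. Randomly choose five goats to receive collagen on the left, and give the other five collagen on the right.
2. Keep graft dimensions, surgical technique and medication consistent.
3. Scan each graft and its outflow vein weekly. Include routine checks for limb swelling, poor distal perfusion and cardiac strain.
4. Calculate the collagen minus ePTFE flow difference for each goat, and report the mean with its confidence interval.
5. Tabulate patency by pair, including early losses. Ten pairs can reveal only large differences.
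6. Examine the venous anastomoses histologically before assigning a cause to any occlusion.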